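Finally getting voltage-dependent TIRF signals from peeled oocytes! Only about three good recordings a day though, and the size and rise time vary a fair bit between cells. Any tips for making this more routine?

Three a day is a respectable start! The variation most likely comes from contact with the glass, which affects both how much membrane you illuminate and how quickly it charges. Bare membrane seals to glass, so add a polymer cushion to keep a conductive gap thin enough for TIRF.

For each cell, coat a freshly cleaned coverslip with polyethylenimine (molecular weight 750,000, about 8.6 mg/mL in saline) for 30 minutes, rinse extensively and keep it wet. Shrink oocytes for about five minutes in saline plus 200 mM sucrose, peel just before use and keep them submerged. Allow ten minutes to settle in recording solution, dark pole down, before impaling. A second chamber lets the next cell settle while you record.

Keep TIRF angle, power and region size fixed, and normalize background-subtracted ΔF/F to a repeated reference step. If slow fluorescence accompanies slow capacitive transients, check the electrodes (0.5 to 1 MΩ) and clamp gain. Otherwise, compare the footprint's centre and edge, since a slower centre suggests restricted electrical access. The cushion may not give submillisecond clamping, so check the underside's charging with the fast voltage dye di-8-ANEPPS.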